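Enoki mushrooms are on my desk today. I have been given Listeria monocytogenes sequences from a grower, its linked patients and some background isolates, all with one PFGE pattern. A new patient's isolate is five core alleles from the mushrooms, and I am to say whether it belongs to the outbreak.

Five sounds convincing, but lineages reach unconnected growers, and a stranger can be nearer to members than they are to each other. Cutoffs and UPGMA could both let it in. I will build an outgroup-rooted neighbor-joining tree, which tolerates unequal rates, from assembly-based calls, alone or merged with assembly-free ones. My test is whether the newcomer sits within the clade of grower isolates and linked patients. This approach is only lightly tested, so I will check that known outsiders stay out and confirm with whole-genome MLST or SNPs, alongside exposure history.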